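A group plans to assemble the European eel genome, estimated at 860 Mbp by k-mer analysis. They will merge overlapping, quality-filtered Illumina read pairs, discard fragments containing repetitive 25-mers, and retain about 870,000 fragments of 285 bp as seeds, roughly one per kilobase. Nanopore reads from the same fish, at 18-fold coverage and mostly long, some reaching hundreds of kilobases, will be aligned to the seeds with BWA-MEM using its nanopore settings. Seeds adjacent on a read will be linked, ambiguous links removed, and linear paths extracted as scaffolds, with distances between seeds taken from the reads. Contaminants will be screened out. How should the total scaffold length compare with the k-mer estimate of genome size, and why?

Your seeds contain only about 250 Mbp (870,000 × 285 bp), but scaffold length also includes the distances between them. Since those come from the reads, repeats excluded from the seeds still count wherever reads span them.

The first question is whether you run out of links. Seeds lie about 1 kb apart, while a 10 kb read crosses roughly ten. A 285 bp seed should usually align even at 10–15% read error, and if only half the alignments succeeded, each seed would still have about nine hits. Missed seeds can simply be skipped. Breaks should therefore concentrate at repeats longer than the reads, such as satellite and ribosomal DNA arrays. These will be underrepresented, but would have to occupy about 90 Mbp to cost you even 10%.

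Working the other way, heterozygosity could produce separate scaffolds for the two alleles. However, eel alleles differ by roughly a percent or so, far less than the nanopore error rate, so reads from both haplotypes will align to the same seeds. Substantial duplication is unlikely. Nanopore insertions and deletions also distort distances, but they partly cancel, leaving a net bias of perhaps a few percent.

You should expect a total close to 860 Mbp, roughly within 5–10% on either side, because the seeds act as landmarks across nearly the whole genome and the reads measure the intervening sequence. A small excess or shortfall would be unremarkable, especially as the k-mer figure is itself an estimate.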